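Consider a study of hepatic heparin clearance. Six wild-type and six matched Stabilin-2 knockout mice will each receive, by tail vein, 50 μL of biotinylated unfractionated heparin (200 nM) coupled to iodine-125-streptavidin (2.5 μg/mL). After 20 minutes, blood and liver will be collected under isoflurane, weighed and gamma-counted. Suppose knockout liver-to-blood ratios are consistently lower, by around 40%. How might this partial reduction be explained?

Following clearance by radioiodine counting is a method developed for directly labelled proteins. It assumes that the label travels with the ligand, does not direct uptake itself, and stays in the tissue until sampling. Here the iodine sits on streptavidin, so those assumptions need checking.

The main concern is that the liver might take up streptavidin independently of heparin. To create the genotype difference, that uptake would have to be substantial and depend on Stabilin-2. Streptavidin, however, lacks the sugars and strong positive charge that send avidin rapidly to the liver. It circulates for hours and tends to accumulate in the kidney, whereas trace heparin is cleared within minutes. At roughly 45 nM streptavidin to 200 nM heparin, most of the label should also carry heparin. The tag should therefore add only a modest background in both genotypes, which a streptavidin-only injection would quantify. Loss of label is similarly unlikely to matter, because the biotin bond is very stable and streptavidin resists proteolysis well over 20 minutes.

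The ratio also needs care, since slower uptake both lowers liver counts and raises blood counts. As a rough illustration, a fall from 80% to 71% of the dose in the liver, with the remainder in blood, lowers the ratio by about 40%. The figure is therefore not the receptor's share of clearance, and the two tissues should also be reported separately as percentage of dose per gram.

The likeliest explanation is that Stabilin-2 contributes to hepatic heparin clearance while other routes continue in its absence. Stabilin-1, which also binds heparin on sinusoidal endothelium, is the leading candidate, with possible contributions from Kupffer cell scavenger receptors and other heparin-binding sites. Trapped blood and tag uptake would account for a smaller part. A Stabilin-1/Stabilin-2 double knockout would test the main explanation.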